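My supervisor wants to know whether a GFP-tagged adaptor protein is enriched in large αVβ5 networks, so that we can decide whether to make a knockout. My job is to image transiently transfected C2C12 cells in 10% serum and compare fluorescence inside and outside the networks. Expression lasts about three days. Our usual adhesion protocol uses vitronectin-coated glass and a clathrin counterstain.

Expression would fade long before the roughly ten days that networks need on vitronectin, so I will use fibrillar collagen I. I will mix cold stock 8:1:1 with 10× DMEM and 10× bicarbonate/HEPES buffer to pH 7.4, polymerize a thin film at 37 °C for 30 minutes, seed it wet and fix at 48 hours. That timing is loosely established, so I will pilot both coatings.

My enrichment mask will come from interconnected αV and stonin1 staining. A clathrin mask would count most of each network as outside it.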